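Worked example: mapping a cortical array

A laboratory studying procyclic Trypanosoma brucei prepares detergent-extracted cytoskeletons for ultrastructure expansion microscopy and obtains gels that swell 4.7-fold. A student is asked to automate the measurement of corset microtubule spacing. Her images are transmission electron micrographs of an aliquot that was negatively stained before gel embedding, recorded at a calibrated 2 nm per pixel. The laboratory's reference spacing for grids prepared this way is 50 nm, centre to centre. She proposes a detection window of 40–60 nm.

Her proposal is sound. A predicted window becomes unreliable when it is obtained by multiplying a native spacing by a gel's expansion factor, because structures within one cell can enlarge by different amounts. The expanded T. brucei corset has a period near 300 nm, an apparent sixfold increase, even when the gel, cell length and circular axonemes point to about 4.7-fold. Images of expanded cells therefore need a broad search before a narrow window is chosen.

This aliquot, however, never entered a gel. No swelling separates the specimen from its reference, and both were prepared alike. The student can use the known spacing directly, as follows.

1. Select evenly stained areas in which a single layer of parallel microtubules is visible. Avoid folds, tears and the flagellum.
2. Convert the window to image units. At 2 nm per pixel, the expected period is 25 pixels, and the limits are 20 and 30 pixels.
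3. Crop patches containing about ten repeats. A square 256 pixels wide is convenient.
4. Calculate the two-dimensional Fourier transform of each patch, and locate the peak perpendicular to the microtubules between 16.7 and 25 cycles/µm.
5. Take the reciprocal of the peak frequency to obtain the spacing. A frequency of 20 cycles/µm, for instance, corresponds to 50 nm.
6. Overlay the detected stripes on a few original patches, as one would with any new script, and then process the full set.
7. Report the mean spacing and its variation between cells, together with the pixel calibration and preparation method. Staining and drying can alter dimensions, so comparisons are best made with similarly prepared grids.

The factor of 4.7 belongs to the other portion of the sample and enters none of these calculations.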